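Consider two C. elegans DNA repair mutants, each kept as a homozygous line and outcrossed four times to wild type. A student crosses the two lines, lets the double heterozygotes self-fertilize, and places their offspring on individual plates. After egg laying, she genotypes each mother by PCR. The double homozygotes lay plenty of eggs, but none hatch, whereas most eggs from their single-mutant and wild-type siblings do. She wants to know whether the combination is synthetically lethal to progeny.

The hatch counts can be read in the usual way. A zero needs special caution when the homozygotes come from a balanced stock, because the parental balancer can affect apparent viability even in animals that no longer carry it. For example, mus-81; him-6 can appear completely inviable when derived over nT1, yet give some live progeny when derived over hT2. These mothers, however, came from ordinary heterozygotes and were identified by PCR. No balancer was involved, so there is none to replace.

For each mother, divide the number of hatched eggs by the number laid, then average within each genotype. Calculate the viability expected under independence as A × B / W, where A and B are the single-mutant values and W is the wild-type value. Since most single-mutant eggs hatch, this expectation is far above zero.

The student should report synthetic lethality for these alleles, giving the numbers of mothers and eggs and describing the cross. As with any genetic interaction, a second allele helps to exclude a linked background mutation.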